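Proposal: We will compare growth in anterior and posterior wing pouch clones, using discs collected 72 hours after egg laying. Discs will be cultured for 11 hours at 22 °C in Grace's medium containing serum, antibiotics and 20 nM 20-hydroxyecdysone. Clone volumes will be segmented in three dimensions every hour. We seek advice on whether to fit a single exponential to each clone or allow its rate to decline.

Review: Bending would ordinarily raise concerns about apparent clone size, but measuring volumes deals with that.

Either model, however, would treat behaviour during prolonged isolation as a property of the tissue. Explants no longer have a body to eliminate growth-suppressing metabolites, and a curve can record that loss as faithfully as it records development.

Young wing discs are probably vulnerable to adenosine, which larvae remove using secreted deaminases. If they slow in this medium, a single exponential will understate their growth. A declining model will fit better, but will invite the false conclusion that both compartments are approaching a built-in limit.

The applicants should first supplement the medium with adenosine deaminase (ADA), at 8.3 ng/ml from a fresh dilution. Support for this is qualitative, so they should run sibling discs with ADA or vehicle and inspect hourly rates and late mitoses. That test should precede any addition of insulin, and methoprene can be omitted because it reportedly does not help. If rates hold steady with ADA, one exponential per clone is appropriate. If they still fall, oxygen supply, compression and insulin signalling need examining before the decline is given a developmental meaning.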